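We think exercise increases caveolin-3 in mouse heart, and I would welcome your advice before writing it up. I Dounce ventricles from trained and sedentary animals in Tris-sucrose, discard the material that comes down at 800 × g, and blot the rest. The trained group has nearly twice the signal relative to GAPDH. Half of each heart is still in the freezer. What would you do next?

Writing this up now could mistake reduced pelleting for increased expression. Your detergent-free spin can remove caveolin-rich membranes, and if trained hearts lose less to the pellet, their bands will be stronger regardless of GAPDH.

Dissolve some frozen tissue in SDS buffer and blot it without spinning. Homogenize another piece as before, make the pellet up to the same volume as the supernatant, and load them volume for volume. Compare the percentage of their combined signal that sediments in each group. Claim an increase only if the unspun samples show one.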